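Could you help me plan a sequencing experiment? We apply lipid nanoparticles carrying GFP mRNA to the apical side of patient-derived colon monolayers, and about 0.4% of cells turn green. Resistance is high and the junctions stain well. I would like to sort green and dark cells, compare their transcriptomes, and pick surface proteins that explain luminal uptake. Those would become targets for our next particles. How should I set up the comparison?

Hold the sort until you know that the green cells belong to the epithelium. Unpolarized cells perched on a sealed monolayer can display proteins normally confined to the basolateral side. If they dominate your green gate, you may choose targets that luminal particles cannot reach.

On sister inserts, label nuclei, ZO-1 and cell borders, and acquire confocal slices at most 1 µm apart through the whole culture. Define the monolayer without viewing GFP, and avoid simply taking the highest cells. In both orthogonal views, ask whether each positive shares the junctional belt and nuclear level of its neighbors or sits above them. Keep integrated, overlying and uncertain counts apart.

Next, compare overlying cell numbers with undosed inserts, image earlier times and inspect apical washes. Green cells that appear in the sheet first and above it later suggest real uptake followed by extrusion, which argues for harvesting sooner.

If overlying cells contribute little, sort and compare green with dark cells within each donor. Otherwise, use an imaging-based expression assay that preserves position, and compare integrated positives with integrated negatives.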